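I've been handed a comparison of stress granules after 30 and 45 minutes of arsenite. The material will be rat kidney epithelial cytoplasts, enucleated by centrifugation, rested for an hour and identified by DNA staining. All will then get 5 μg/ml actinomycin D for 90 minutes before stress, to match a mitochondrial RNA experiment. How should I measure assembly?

An inhibitor included for one purpose can alter the readout by another route, as catalase does when, added to remove honey's peroxide, it also weakens a second antibacterial compound. In intact cells, actinomycin D suppresses granules, as does the PKR inhibitor C16 despite sustained eIF2α phosphorylation. Both release nuclear HuR and TIA-1 into the cytoplasm, possibly explaining the loss, so I'd normally track HuR.

However, suppression by actinomycin D requires a nucleus, and mine will be gone before the drug arrives. These cytoplasts still make granules in its presence.

I'll score them in the ordinary way, by staining endogenous YB-1. For each cytoplast, I'll multiply total granule area by the difference between mean granule and surrounding intensity, then compare the two times.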